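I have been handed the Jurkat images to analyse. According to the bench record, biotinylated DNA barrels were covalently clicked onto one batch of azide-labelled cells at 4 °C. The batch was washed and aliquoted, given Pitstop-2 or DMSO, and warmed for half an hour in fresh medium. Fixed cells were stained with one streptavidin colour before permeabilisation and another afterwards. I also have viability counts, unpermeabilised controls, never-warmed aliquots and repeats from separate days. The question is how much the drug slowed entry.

The usual analysis divides treated internal signal by control internal signal, and its flaw is that it assumes both groups had the same amount attached. When cells meet an inhibitor before the particles, binding can drop along with uptake, even with click anchors. The ratio then charges the whole loss to entry.

Could that have happened here? The barrels went onto one batch, and free ones were removed before any cell saw the drug. The attachment is covalent, and the fresh medium supplied no more barrels. Pitstop-2 therefore had no chance to change the starting load. I can use the usual analysis.

First, I will look at the viability counts, since dying cells would take up less for uninteresting reasons.

Second, I will inspect the unpermeabilised controls. They should show almost none of the second colour if the first stain saturated the external barrels.

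Third, I will outline the cells and measure the second colour per cell, using the same settings throughout. I will subtract the mean of the never-warmed aliquot, which represents signal present without appreciable uptake.

Fourth, I will calculate I = mean treated internal signal/mean DMSO internal signal for each day. The percentage reduction over the half hour is 100 × (1 − I). Both terms come from the same dye, so they are comparable.

Fifth, I will report the average and spread across days, treating each day as a replicate because cells from one tube are not independent experiments.

I will show the surface colour alongside, relative to its own control. It may be higher with the drug, because barrels that fail to enter remain outside. Dividing I by that ratio would count the same block twice, so I will leave I as it stands.

Finally, I will describe any reduction as Pitstop-2-sensitive entry. The drug has other effects, so it cannot establish clathrin dependence alone.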